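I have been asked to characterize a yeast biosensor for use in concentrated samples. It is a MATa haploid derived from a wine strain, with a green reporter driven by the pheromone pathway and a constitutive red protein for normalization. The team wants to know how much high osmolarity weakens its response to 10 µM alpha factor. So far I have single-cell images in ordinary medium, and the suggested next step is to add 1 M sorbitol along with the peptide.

My purpose is sensor testing, but the cells will still experience pheromone and osmotic shock together. In laboratory yeast, that makes sorbitol a poor default: about a third of cells can die in two hours, compared with roughly one in twenty in 0.75 M KCl. Dead cells stop producing green protein and can fluoresce red on their own. They could pass my red filter, lower the green-to-red ratio, and make working sensors look weak.

I will start with KCl. Those expectations rest on one background and the mechanism is unknown, so I must check this wine strain myself.

1. I will make normal-strength synthetic complete medium containing 1.12 g KCl per 10 mL and 20 µM alpha factor. Mixing it equally with log-phase culture gives 0.75 M salt and 10 µM peptide.
2. My pilot will include no treatment, peptide alone, salt alone, and both together.
3. I will stain aliquots with 0.01% methylene blue before dosing, at two hours, and at the end. For each, I will score several hundred cells and calculate blue divided by total.
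4. If two-hour death is far above one in twenty, the single treatments will help me decide which dose to reduce. A milder salt option is 0.5 M.
5. I will exclude dead cells from the images using a viability criterion unrelated to either protein, and report how many I exclude. Red brightness cannot serve as proof of life. The reporter-free parent will get identical treatment so that I can see spurious fluorescence.
6. I will sample for about three hours, since salt can delay induction and an early reading could make a slow sensor seem insensitive.

If the team also needs a non-ionic condition, I will add sorbitol with its own viability counts and calculate its ratios from living cells only.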